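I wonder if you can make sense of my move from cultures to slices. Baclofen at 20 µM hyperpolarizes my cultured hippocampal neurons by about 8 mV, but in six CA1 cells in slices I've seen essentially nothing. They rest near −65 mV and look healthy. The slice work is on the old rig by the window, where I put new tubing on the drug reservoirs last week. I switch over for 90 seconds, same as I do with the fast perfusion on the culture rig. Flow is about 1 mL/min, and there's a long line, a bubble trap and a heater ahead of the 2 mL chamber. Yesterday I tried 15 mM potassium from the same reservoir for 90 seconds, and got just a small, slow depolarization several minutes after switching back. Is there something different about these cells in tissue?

My best bet is that the drug is barely reaching the slice. Your potassium test shows this, because 15 mM should depolarize a CA1 cell by tens of millivolts. A small, late response means your 1.5 mL pulse is being delayed and diluted in the line, trap and chamber. The chamber alone takes about six minutes to exchange 95% at that flow, even with ideal mixing.

With no slice in place, run dye from that reservoir and time its arrival and plateau. Measure the flow from that line too, since the new tubing could be wider, pinched or holding air. Then shorten the line, prime it, reduce the fluid in the trap, lower the bath to about 1 mL and raise the flow to 2 to 3 mL/min, rechecking the temperature.

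Repeat the potassium until the response plateaus, and apply baclofen for at least that long, usually five to ten minutes after arrival. I'd expect roughly 5 to 10 mV of hyperpolarization with a fall in input resistance, reversed by 1 to 2 µM CGP 55845. If you need brief applications, use a puffer pipette near the apical dendrites.

If potassium works well and baclofen still fails, check your internal solution. It should be potassium based, with about 0.3 mM GTP and 4 mM MgATP, and without cesium or QX-314, which block the GIRK current. Keep it on ice and apply the drug early, or use perforated patch if the response runs down. Testing the same baclofen stock on your cultures will clear the drug itself.

CA1 pyramidal cells normally respond well to baclofen, so I wouldn't count those six as negatives.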